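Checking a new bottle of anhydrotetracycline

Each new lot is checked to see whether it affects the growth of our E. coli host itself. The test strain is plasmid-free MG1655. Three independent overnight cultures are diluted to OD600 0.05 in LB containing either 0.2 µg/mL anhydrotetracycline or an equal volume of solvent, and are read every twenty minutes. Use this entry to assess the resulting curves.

1. Confirm the strain. Dosing at inoculation can slow cells carrying even an empty tet-inducible vector and mask a protein's effect, which is why expression tests wait until OD600 0.5. These cells carry no vector, so dosing from the start is appropriate.
2. Fit ln(OD600) against time over each culture's exponential phase, because that slope gives its growth rate.
3. Compare treated and solvent rates from the same overnight, so that the solvent's effect cancels. Matching rates mean the host tolerates this lot, while a consistent drop points to the stock.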